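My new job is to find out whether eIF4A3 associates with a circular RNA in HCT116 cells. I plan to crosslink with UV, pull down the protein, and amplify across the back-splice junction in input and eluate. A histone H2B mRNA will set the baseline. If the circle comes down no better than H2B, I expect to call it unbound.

That H2B message is intronless. As a group, such human RNAs crosslink to eIF4A3 above control, so my baseline may hide a weakly bound circle. Findings vary from lab to lab, and I need my own measurement. I'll run an irrelevant antibody on equal lysate and divide H2B's percent input in the eIF4A3 pull-down by its percent input there. If the ratio stays near one across three cultures, H2B stays. If it is higher, I'll start by judging the back-splice amplicon against its own recovery with the irrelevant antibody.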